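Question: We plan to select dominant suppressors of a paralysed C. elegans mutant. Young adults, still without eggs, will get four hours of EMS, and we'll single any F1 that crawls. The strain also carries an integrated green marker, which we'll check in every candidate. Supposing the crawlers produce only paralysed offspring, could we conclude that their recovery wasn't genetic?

Best answer: Most people would ask about stray wild-type worms, but your marker covers that. Consider instead how few cell divisions separate exposure from the individual you score. A damaged base may be copied correctly several times before an error sticks, leaving an organism with mutant and normal patches.

With adult parents, even eggless ones, that error probably often occurs inside the F1 embryo. A crawler could have suppressed nerves or muscles and an unchanged germline. You could be dismissing a real genetic effect, so no, that conclusion wouldn't follow.

For dominant F1 picks, mutagenise young larvae. Hatch bleached eggs overnight unfed, add food, and aim for L2, accepting L1 to L3. Your mutant may grow slowly, so time its first molt on a pilot plate by the pause in pumping. Then score each candidate's F2, expecting about three-quarters crawlers from a true heterozygote.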